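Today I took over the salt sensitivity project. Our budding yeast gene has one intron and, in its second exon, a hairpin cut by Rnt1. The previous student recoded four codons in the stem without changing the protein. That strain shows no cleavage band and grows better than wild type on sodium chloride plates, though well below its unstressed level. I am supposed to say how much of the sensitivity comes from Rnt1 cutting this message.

Above all, I need to compare a short in-frame deletion at the hairpin tip, checking that it stops cleavage and leaves the protein functional. Those four codons might have introduced a splice acceptor, sending RNA into spliceosomal decay and hiding part of Rnt1's contribution. I will search them and their flanks for acceptor motifs, then knock out the donor with and without the recoding. If donor loss does little by itself but lifts the recoded strain to the deletion's growth, I will suspect splicing. My estimate will use whichever allele lacks new RT-PCR junctions.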